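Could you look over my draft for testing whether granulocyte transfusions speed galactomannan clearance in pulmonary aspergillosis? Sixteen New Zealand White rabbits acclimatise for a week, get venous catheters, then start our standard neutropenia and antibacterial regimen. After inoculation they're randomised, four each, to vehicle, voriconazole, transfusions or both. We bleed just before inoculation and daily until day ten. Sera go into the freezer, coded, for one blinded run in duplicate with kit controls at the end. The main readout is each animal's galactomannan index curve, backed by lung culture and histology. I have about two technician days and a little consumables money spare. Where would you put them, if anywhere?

The assay will report reactive galactomannan from any source, and these rabbits receive several things besides Aspergillus. Some antibacterials, particularly fermentation-derived beta-lactams, can carry reactive material, depending on product and lot. So can some gluconate-containing fluids. Feed and hay contain it too, and the cytotoxic regimen may damage the gut enough to let it into the blood. Your regimen being standard shows that it supports the animals, but does not establish that today's supplies give negative sera.

The transfusions matter most, because they deliver donor plasma, anticoagulant and any sedimenting or suspending solution to only half the animals. Reactive material there would resemble delayed clearance and could hide a real benefit. Randomisation cannot balance that, kit controls do not test it, and the pre-inoculation bleed precedes it. That bleed would reveal background from the antibacterials, but only once the freezer is opened and all sixteen rabbits have been used. Culture and histology would still describe the lungs, but could not reconstruct the curves.

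Other uses of the money look weaker. Short frozen storage should preserve the antigen, and a single blinded run avoids drift between assay days. Four per group is thin, but your spare resources would hardly buy useful power. Rabbits clear voriconazole quickly, which could weaken the drug arms, although the comparison of transfusion with vehicle would survive. Contamination is only a risk, but it could spoil the main readout in every arm and is cheap to find beforehand.

I would spend the two days on one early galactomannan run before anyone is inoculated. Test sera from the rabbits once they are established on the regimen, alongside their acclimatisation sera, the antibacterial and fluid lots, the drug and vehicle, and supernatant from a granulocyte preparation made exactly as planned. If everything is negative, reserve those lots and proceed unchanged. If something reacts, replace the source, or wash the cells into a negative medium, and inoculate only when the product and the animals' baselines read negative.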